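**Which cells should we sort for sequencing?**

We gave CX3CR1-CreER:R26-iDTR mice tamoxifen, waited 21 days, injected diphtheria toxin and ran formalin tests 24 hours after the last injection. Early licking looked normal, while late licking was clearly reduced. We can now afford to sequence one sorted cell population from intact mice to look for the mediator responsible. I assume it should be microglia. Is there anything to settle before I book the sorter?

**Best answer:** Your result has not yet singled out microglia. Dorsal root ganglion macrophages die too, even after 21 days, and were probably missing at 24 hours. Removing macrophages can also blunt late licking while sparing early licking, so you could sequence the wrong population.

Run a fresh cohort with formalin three days after the last injection, when ganglion counts have normalised but spinal microglia are mostly gone. Because that timing has little replication, stain those animals' cords, ganglia and paw skin. Book the sorter if licking still falls and only the cord remains depleted.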